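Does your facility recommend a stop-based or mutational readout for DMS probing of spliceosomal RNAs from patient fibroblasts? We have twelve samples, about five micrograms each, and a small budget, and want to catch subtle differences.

I'd choose a mutational readout, using targeted DMS-MaPseq. It needs little RNA, and mutation fractions compare more precisely between samples than stop intensities. I can't speak for a particular facility's services or prices, but twelve samples should fit one small sequencing run.

1. Check whether the RNA was DMS-treated in cells. If it is already extracted and untreated, you can only probe refolded RNA, which misses differences in protein binding. For fresh cells, start near 1 to 2% DMS for 3 to 5 minutes at 37 °C.
2. Pilot on control cells, aiming for a few percent mutation at reactive A and C positions.
3. Reverse transcribe 200 to 500 ng of DNase-treated RNA with TGIRT, Induro or Marathon and pooled snRNA primers, then amplify and barcode.
4. Aim for 50,000 to 100,000 reads per amplicon. Include untreated controls for each patient, since variants and natural modifications can mimic reactivity.
5. Process patients and controls together, ideally with two or three independent cultures each. Replication matters more than extra depth, and differences must exceed the variation among controls.

Primers hide a sizeable part of these short RNAs, so use adapter ligation if the ends matter. Stop-based primer extension is cheaper for checking a large change at one known site, and makes a useful independent confirmation of your best hit.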